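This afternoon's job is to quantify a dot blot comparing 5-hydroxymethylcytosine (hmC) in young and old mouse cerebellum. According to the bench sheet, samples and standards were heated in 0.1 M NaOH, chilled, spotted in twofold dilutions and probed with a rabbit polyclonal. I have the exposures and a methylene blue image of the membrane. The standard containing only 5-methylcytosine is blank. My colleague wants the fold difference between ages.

Could equal amounts of hmC give unequal signals here? In duplex DNA they can, because an antibody may miss hmC when the opposite cytosine is unmodified. But hot alkali separated these strands before spotting, so there is no partner to influence binding, and ordinary densitometry will do. I'll subtract local background, keep the dots in the linear range and read them against the hmC standard curve. Then I'll correct for loading with methylene blue, average the dilutions for each mouse and report the old-to-young ratio with its uncertainty.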